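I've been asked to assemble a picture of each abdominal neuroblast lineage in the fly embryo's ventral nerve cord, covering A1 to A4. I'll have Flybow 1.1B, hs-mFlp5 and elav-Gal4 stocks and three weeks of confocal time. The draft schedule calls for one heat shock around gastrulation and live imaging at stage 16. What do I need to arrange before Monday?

I need a second set of plates. That early shock would leave me short of six late-delaminating lineages, roughly a fifth of my collection. Perhaps recombination waits until after delamination, but that's only the likeliest account.

I'll collect for one hour per cohort, then age one for 2.5 hours and the other for 6 hours at 25°C. Each gets a single 28-minute shock at 37°C. The older, stage 11 embryos will supply the six. Early neuroblasts' clones will usually lack first-born cells either way, so I'll caption them accordingly and book time for both cohorts.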